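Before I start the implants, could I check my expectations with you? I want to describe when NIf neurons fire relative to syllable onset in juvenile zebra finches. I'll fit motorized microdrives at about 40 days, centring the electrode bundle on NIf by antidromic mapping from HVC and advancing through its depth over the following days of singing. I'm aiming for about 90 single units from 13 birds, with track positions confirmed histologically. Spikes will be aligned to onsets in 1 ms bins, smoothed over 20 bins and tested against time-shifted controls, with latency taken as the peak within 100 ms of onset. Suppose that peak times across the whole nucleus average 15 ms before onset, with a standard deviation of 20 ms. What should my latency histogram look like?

NIf is elongated, so my first thought is whether a centred bundle could miss early or late neurons at its ends and narrow the spread. That would need a strong latency gradient along an axis you consistently undersample. But you're advancing through the depth, and placement will vary across 13 birds. Even if a linear gradient supplied half the variance and you covered only the middle half, the standard deviation would fall from 20 to roughly 16 ms, with the mean unchanged. That fairly pessimistic case gives much the same picture, so I'd keep your plan.

I'd expect a single broad hump centred about 15 ms before onset, with a standard deviation near 20 ms. If it's roughly normal, about 60 of your 90 units will peak between 35 ms before and 5 ms after onset, and nearly all between 55 ms before and 25 ms after. Around three-quarters should lead the syllable. The smoothing rounds each unit's peak without shifting it much. Plot it in 10 ms bins, and expect the tallest to hold roughly 18 units.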